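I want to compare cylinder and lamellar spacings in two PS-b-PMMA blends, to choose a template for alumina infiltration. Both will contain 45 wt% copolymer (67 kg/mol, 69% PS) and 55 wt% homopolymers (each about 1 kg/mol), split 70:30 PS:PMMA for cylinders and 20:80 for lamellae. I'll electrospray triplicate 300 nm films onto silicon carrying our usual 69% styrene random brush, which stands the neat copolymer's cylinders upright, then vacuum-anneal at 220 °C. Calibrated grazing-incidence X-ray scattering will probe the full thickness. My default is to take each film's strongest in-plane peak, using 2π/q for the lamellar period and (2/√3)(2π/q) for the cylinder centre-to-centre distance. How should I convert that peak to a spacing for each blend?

Your formulas assume upright lamellae and upright hexagonal cylinders, so the question is whether these films will contain them. The blends come to about 70% and 42% PS overall, which makes the intended phases reasonable. Electrospray can leave a rough, disordered deposit, but such short homopolymers should help it relax at 220 °C.

Those homopolymers do more than swell the domains, though. At 1 kg/mol, some may evaporate under vacuum, changing the spacing. Even losing half proportionally would only move the lamellar blend to about 50% PS and leave the other near 70%, so moderate loss would not alter the conversions.

Short chains also gather at interfaces and can penetrate the brush, changing its wetting preference and that of the free surface. They make up 55% of your material, so a brush that stands the neat copolymer upright need not be neutral for either blend. Its influence may not extend through 300 nm anyway. Lying or mixed cylinders are therefore a real risk, despite the matching PS fraction.

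That would change the arithmetic. For centre-to-centre distance a, the first-order reflections have magnitude 4π/(√3a). Upright cylinders put all of this in plane. Lying cylinders, with close-packed rows along the substrate, put the reflections 30° above the plane, with an in-plane component of 2π/a. Such a spot can dominate a horizontal cut, and your default would then overestimate a by about 15%. Tilted lamellae similarly give only a projection, and flat ones give no in-plane Bragg peak.

So index each film's two-dimensional pattern, allowing for refraction and the reflected beam, before converting. For lamellae, use 2π/q with the full first-order magnitude, which equals the in-plane value when they stand upright. For cylinders, use (2/√3)(2π/q) on the in-plane position if they are upright, and 2π/q if they are lying, which gives the lateral centre-to-centre distance even if the lattice is vertically compressed. In mixed films, convert each population separately.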